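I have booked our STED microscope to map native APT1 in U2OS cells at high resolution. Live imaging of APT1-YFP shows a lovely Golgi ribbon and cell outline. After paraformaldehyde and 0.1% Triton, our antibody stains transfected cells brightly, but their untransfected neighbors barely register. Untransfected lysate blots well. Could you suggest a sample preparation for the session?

Most people would try saponin to protect the lipid anchor, but gentler detergent is unlikely to uncover a masked epitope, whatever the microscope. Denature instead of permeabilizing. Soak fixed coverslips for 30 minutes in 5% SDS with 10 mM Tris and 1 mM EDTA (pH 9.0), then heat them submerged at 95°C for 5 minutes. Cool and rinse three times before blocking.

Expect mostly mitochondria, since YFP probably causes that ribbon and outline. Success elsewhere is uneven, so compare against Triton with knockout controls, and inspect mitochondrial shape before your session.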